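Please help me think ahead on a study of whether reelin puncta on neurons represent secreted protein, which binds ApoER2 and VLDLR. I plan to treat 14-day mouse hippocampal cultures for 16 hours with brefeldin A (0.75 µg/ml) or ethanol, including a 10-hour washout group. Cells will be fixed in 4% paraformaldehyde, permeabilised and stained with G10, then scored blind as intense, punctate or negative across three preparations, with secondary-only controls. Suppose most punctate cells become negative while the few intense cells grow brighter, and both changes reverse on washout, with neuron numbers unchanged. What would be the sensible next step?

Brefeldin A will hold back new receptors as well as reelin, so I would first consider whether your punctate cells simply lose ApoER2 and VLDLR. It blocks export rather than synthesis, and existing receptors recycle, although surface levels could fall over 16 hours. Turning most cells negative by that route alone would require severe depletion, which is less likely than a partial decline. Even then, puncta that vanish for lack of receptors would still represent secreted reelin bound by those cells. This affects why the puncta disappear more than what they are.

Permeabilisation matters because it lets G10 see both surface and internal reelin, so the puncta could be a cell's own secretory vesicles. However, a cell making reelin should retain it under brefeldin, as your intense cells do. Weak producers could hide it by dispersal through the endoplasmic reticulum, but opposite responses in the two populations fit producers and recipients better. The ethanol is covered by your vehicle control, fixation is common to all groups, and recovery with unchanged neuron numbers argues against lasting toxicity.

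I would take that result as good evidence that the few intense cells secrete reelin and the punctate cells bind or internalise it. The sensible next step is to test that transfer directly. Stain live, chilled cultures with G10 before fixation to identify surface puncta, and apply the receptor antagonist RAP to see whether puncta depend on this receptor family. Also add reelin-conditioned or mock medium during the last part of brefeldin treatment. I would expect reelin to restore puncta and RAP to prevent that rescue, which would also show that enough functional receptor remains.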